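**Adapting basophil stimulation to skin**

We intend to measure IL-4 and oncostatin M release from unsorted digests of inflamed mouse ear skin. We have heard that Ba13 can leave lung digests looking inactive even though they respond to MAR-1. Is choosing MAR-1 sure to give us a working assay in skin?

No. At 1 µg/mL, MAR-1 induces release and Ba13 does not in collagenase-digested naive C57BL/6 lung. MAR-1 also works in lung after house dust mite or Alternaria exposure. However, labs disagree in their results, and skin needs its own check.

1. Count basophils and mast cells by flow cytometry, because both carry FcεRIα, the target of MAR-1.
2. Distribute one digest equally among wells, so that differences between preparations cannot confound the comparison.
3. Test MAR-1 at 1 µg/mL and Ba13 at both 1 µg/mL and a higher concentration, since insufficient dose is one possible reason for Ba13 failing.
4. Include unstimulated wells and matched isotypes to establish background.
5. Assay both cytokines at 3 hours, because lung cultures respond by then and have more background at 24.
6. Should neither antibody work, review basophil numbers, viability and the ELISA, as a fault in any could hide a response.

Adopt for skin whichever condition lifts both IL-4 and oncostatin M above its isotype.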